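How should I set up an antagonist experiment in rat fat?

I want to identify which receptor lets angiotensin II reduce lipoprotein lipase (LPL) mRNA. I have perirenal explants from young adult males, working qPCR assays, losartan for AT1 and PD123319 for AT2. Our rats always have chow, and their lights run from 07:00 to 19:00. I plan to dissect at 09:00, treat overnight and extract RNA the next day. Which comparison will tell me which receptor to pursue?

Best answer: Move the dissection to 13:00 first, because you can only block a response that is there. Angiotensin II suppresses LPL in perirenal fat harvested six or twelve hours into the light period, but not detectably at lights-on or mid-dark. That probably reflects changing amounts of its downstream relay, phospholipase C β4. Your 09:00 slot is untested and only two hours from an unresponsive time. Keep the chow in until euthanasia, since fasting abolishes suppression, but don't count on food alone.

Split each rat's fat into vehicle, 1 µM angiotensin II, each antagonist alone, and each antagonist plus hormone. With ΔCt defined as LPL Ct minus reference Ct, calculate the hormone effect as ΔCt with hormone minus ΔCt in its matching control. Then test, within rats, whether either antagonist shrinks that effect. In unresponsive tissue, both antagonist groups would sit at control levels and could be mistaken for complete blockade.

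The timing evidence is sparse, so compare the hormone effect in 07:00 and 13:00 harvests before spending your antagonists.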